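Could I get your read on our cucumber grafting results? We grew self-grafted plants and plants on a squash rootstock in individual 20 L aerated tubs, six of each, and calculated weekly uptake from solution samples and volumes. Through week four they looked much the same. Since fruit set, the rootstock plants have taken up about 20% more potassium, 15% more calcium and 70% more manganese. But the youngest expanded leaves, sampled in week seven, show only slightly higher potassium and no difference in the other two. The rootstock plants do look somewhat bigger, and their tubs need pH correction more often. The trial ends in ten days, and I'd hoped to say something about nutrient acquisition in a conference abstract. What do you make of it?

My best bet is that the rootstock plants take up more potassium and calcium because they're bigger, but the manganese difference may not be uptake. Extra growth and fruit could absorb 15 to 20% more without changing leaf concentrations.

You measured disappearance from solution, and anywhere from none to over half of the manganese that disappears can be missing from the plants. In aerated cucumber tubs, that gap can widen at fruiting. Microbial oxidation or precipitation is plausible, though unconfirmed. Upward pH drift would favor both, but chelate and a steady pH of 5.8 don't rule out a gap. Some manganese could also be inside roots or older leaves, but don't assume they hold the difference.

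I'd use the remaining days this way:

- Log pH before each correction, and compare acid or base use.
- Harvest all twelve plants, then dry, weigh and analyze roots, stems, leaves and fruit separately. Account for earlier picks and prunings.
- Sum dry mass times concentration for whole-plant content, and compare it with solution losses. Extra shoot manganese supports real uptake, while high root values are ambiguous because oxides survive rinsing.
- Before cleaning the tubs, ask your lab for an acidic reducing rinse and measure the manganese it recovers.

Greater content in proportion to biomass points to vigor, while more uptake per gram of root would suggest more active roots.

If the abstract is due first, and the differences hold statistically, say that "squash-grafted plants showed greater depletion of potassium, calcium and manganese from solution after fruit set." Treat manganese depletion as an upper bound on uptake, with no fixed discount, since the missing share could differ between treatments.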